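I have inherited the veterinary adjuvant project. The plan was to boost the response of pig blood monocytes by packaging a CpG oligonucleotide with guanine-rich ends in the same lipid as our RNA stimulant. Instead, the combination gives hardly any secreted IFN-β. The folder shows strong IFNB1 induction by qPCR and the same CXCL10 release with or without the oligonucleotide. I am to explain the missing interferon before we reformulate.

The usual move would be to take CXCL10 as proof of working cells and order another interferon ELISA. The flaw is that CXCL10 can keep being made while most translation stops. G-rich DNA can do this to human monocytic cells. I don't know that it does in pigs, so I need to look at the ribosomes.

I'll pair the stimulant with either our oligonucleotide or an equal mass of a version whose terminal guanines are thymines, keep untreated wells, and check viability throughout. At about eight hours I'll add 100 µg/ml cycloheximide and run cytosolic lysates through 10–50% sucrose. Shrunken polysome peaks at 254 nm would mean a general shutdown.

That trace won't explain why the cytokines differ, so I'll take four fractions, spike each equally with foreign RNA, extract, and run RT-qPCR. A transcript's share in a fraction is 2^(Ct_spike − Ct_target) divided by its total over all four. IFNB1 going lighter and CXCL10 heavier would show selective escape. Only if translation holds up will I pursue secretion, stability or the kit.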